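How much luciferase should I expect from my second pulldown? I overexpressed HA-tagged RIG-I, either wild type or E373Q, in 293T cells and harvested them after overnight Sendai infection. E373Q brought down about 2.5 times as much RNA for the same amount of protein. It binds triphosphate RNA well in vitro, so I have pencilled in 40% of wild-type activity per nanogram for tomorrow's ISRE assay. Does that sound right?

Expect something near background. Your 40% assumes that viral RNA capture stays unchanged. Without hydrolysis, E373Q apparently gets stuck on plentiful host RNA, leaving little protein for viral ligands, however well it binds them in isolation.

Transfect 250 ng per well in 24-well format, alongside an irrelevant-protein pulldown and a wild-type dilution series. Read relative activity per nanogram from the background-subtracted curve and multiply by 2.5. A product far below one indicates lost stimulatory RNA. Report an upper bound if nothing registers. Competition remains an inference, so also measure viral RNA in inputs and pulldowns.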